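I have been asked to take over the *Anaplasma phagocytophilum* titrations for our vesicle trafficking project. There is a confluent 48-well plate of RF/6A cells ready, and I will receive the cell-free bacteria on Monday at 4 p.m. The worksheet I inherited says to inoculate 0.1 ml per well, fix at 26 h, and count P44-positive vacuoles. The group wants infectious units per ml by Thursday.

I need each vacuole to stand for one incoming infectious unit. The worksheet would be fine if bacteria stayed inside until 28 h or later, but release begins at about 18 h. By fixation I would be missing primary vacuoles and counting some of their offspring, ending up perhaps fourfold low. I cannot trust that figure enough to correct by it.

The appointment that matters is therefore Tuesday at 8 a.m., the 16 h mark. I will add chloramphenicol to 34 µg/ml (105 µM) throughout the titration plate and leave it there. Without bacterial protein synthesis, the vacuoles should stay full and intracellular.

On Monday I will plate duplicate twofold dilutions straight away, spin at 1,000 × g for 3 min, incubate for an hour, wash twice, and feed with antibiotic-free medium. On Tuesday at 4 p.m., I will fix for 10 min in ice-cold methanol.

Using wells with under 50 DAPI- and P44-positive vacuoles per 40× field, I will average four fields, multiply by the well-to-field area ratio and fold dilution, and divide by 0.1 ml. Clusters of single-bacterium vacuoles would make me suspect the block had failed.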